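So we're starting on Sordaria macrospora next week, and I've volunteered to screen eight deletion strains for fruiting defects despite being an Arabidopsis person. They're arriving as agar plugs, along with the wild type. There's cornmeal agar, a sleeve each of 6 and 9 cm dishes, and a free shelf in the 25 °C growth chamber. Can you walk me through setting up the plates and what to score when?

Sordaria is self-fertile and fruits in about a week, so you only need to grow each strain alone and watch. It makes no conidia, so you transfer everything as agar plugs. On arrival, put each onto cornmeal agar for two or three days at 25 °C. Use 6 cm dishes for these starters and keep them refrigerated afterwards as backups.

For the screen, cut equal plugs of about 5 mm from the growing edges and place one, mycelium down, in the centre of each plate. I'd use three plates per strain, including wild type, so 27 in all. Sleeves usually hold about twenty, so get another of 6 cm dishes, or run duplicates in the 9 cm ones. Keep size and depth consistent, at about 10 ml per small dish or 25 ml per large. Any spare large dishes are useful for growth rates: inoculate at the edge and mark the front daily.

Incubate in the light, lids up and unstacked, in a loosely covered clear box. Your usual plant light cycle should be fine. Skip the Parafilm, since poor aeration can suppress fruiting.

Around day 3, look under a compound microscope for coiled ascogonia, and on days 3 to 4 for small round protoperithecia. These darken and become black, flask-shaped perithecia with necks around days 5 to 7. On days 7 and 10, photograph the plates and count perithecia in equivalent areas under a dissecting microscope. Squash about ten per strain in water and look for rosettes of asci with eight dark spores each, because normal-looking perithecia can be empty. Black spores shot onto the lid are a handy sign of fertility, so never swap lids.

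Record the furthest stage each strain reaches, and keep plates for two to three weeks to separate delay from arrest. Repeat any hits from fresh plugs. If wild type hasn't fruited by day 10, fix the conditions first, starting with the sender's medium recipe.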